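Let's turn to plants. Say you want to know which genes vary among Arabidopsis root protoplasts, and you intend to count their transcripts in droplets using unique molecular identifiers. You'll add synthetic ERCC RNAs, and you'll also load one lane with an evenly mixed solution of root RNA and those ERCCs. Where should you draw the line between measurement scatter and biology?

Compare root genes with equally abundant ERCCs in your solution lane, always adjusting for droplet totals. Take plant totals N_i, one RNA's counts k_i, and n droplets. Find M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Pure counting noise gives V/M around one.

In some droplet solution controls, genes land there and ERCCs land higher, though labs don't all agree. If roots follow suit, an ERCC threshold would bury real differences. So if your genes run high, fit them separately. If just the ERCCs do, exclude them and make V = M your baseline.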